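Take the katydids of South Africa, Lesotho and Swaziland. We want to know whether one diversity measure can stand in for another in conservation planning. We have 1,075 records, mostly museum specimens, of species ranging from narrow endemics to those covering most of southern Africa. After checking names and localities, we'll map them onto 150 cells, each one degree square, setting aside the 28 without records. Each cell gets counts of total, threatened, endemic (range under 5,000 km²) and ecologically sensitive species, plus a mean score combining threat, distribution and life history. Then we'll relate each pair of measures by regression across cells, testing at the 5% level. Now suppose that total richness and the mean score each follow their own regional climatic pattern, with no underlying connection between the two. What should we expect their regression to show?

We should expect a significant slope much more often than one time in twenty, even though the measures are unconnected. It could be positive or negative, and its p-value may look very convincing.

The reason is that ordinary regression treats our 122 occupied cells as having independent errors. Climate varies over hundreds of kilometres, while our cells are only about 100 km across, so neighbours will resemble each other in both richness and mean score. Two broad patterns laid over one map will often partly line up by accident, and the regression counts every cell in the overlap as fresh evidence. Its standard error is therefore too small.

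With 122 independent cells, a correlation of about 0.18 is significant. If, as a rough illustration, our map holds the equivalent of only 20 independent observations, the threshold should be about 0.44, and chance alone would carry us past 0.18 nearly half the time. The actual inflation depends on how broad and strong the two patterns are.

We should therefore check the residuals for spatial autocorrelation, using Moran's I or a variogram, and fit a model that allows for it, such as generalised least squares with spatially correlated errors. Before letting one measure stand in for another, we should also ask whether it predicts the other in regions left out of the fit, and whether both select the same priority cells.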